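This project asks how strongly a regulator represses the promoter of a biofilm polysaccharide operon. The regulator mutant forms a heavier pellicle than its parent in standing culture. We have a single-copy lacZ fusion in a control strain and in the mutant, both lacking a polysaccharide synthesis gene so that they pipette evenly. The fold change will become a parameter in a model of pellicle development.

The primary estimate will come from a new reporter pair with every matrix gene intact. A shared deletion cancels only if it does not interact with the regulator mutation. Otherwise, a negligible effect can appear roughly twofold, however often it is replicated.

All four strains will grow together in standing culture, in the pellicle medium and at the pellicle temperature. We will pool pellicle and liquid, disperse them, and read OD600 from the assayed suspension, checking against total protein if clumps remain.

Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

We will report the intact mutant-to-wild-type ratio, its confidence interval and the absolute difference. A ratio near one will be modelled as no substantial transcriptional effect.

Separately, we will test the regulator-by-background interaction in a two-way ANOVA on log activity, since evidence for this distortion is limited to one regulator and promoter. Close agreement with a narrow interval will validate the easier strains for this condition. Otherwise, we will verify genotypes and normalisation and retain the intact estimate.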